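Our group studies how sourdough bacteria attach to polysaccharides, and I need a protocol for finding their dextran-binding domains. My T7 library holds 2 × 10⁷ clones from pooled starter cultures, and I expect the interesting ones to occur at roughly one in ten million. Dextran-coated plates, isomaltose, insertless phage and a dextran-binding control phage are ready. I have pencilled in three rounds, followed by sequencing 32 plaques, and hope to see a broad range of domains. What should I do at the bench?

The most important change is to extend your three rounds to eight. A carbohydrate binder may gain just 10- to 15-fold per cycle of panning and growth. Three cycles would bring yours to one in 3,000 at most. Its chance of appearing among N plaques is 1−(1−f)^N, where f is its fraction, which gives about 1% for your sample.

First, set the length with n = log(target odds / starting odds) / log(E), taking odds as f/(1−f) and E as the net gain per cycle. Going from 10⁻⁷ to 10% needs roughly six cycles, with two more as insurance.

Second, find your own E, as the suggested range may not transfer to dextran. Mix the control into insertless phage at 10⁻³, 10⁻⁵ and 10⁻⁷, track it by plaque PCR over successive cycles, and adjust the schedule.

Third, block the plates, alternating two cycles of 3% BSA with two of 5% skim milk. Load 6 × 10¹⁰ phages to provide 3,000 copies of each clone. The first incubation runs overnight at 4°C, and later ones take two hours at 37°C.

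Fourth, give six washes with Tween in the buffer and three without. Release the phages with isomaltose for one hour at 37°C, checking the concentration with your control. Titer a little eluate, amplify the remainder, and store a sample each time.

Fifth, judge progress by repeated PCR product sizes whose sequences match. Neither titers nor early samples without repeats settle whether the selection is working.

Finally, test purified proteins on a multivalent surface, such as an array carrying dextran and other glucans. Binding may be weak or absent, and the eluting sugar does not reliably predict preference.

The final pool may be narrow and dominated by domains from common bacteria, and outcompeted clones will not return. For breadth, deep-sequence the stored pools, because stopping early would leave rare binders invisible among 32 plaques.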